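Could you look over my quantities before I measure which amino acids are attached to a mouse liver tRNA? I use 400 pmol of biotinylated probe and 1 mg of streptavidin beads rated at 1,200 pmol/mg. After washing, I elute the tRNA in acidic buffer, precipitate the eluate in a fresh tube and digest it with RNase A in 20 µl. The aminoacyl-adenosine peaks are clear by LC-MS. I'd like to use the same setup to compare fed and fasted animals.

Go ahead with those quantities. A threefold excess of binding capacity would worry me if you added RNase straight to the beads, because a surplus pellet in a tiny digest can cost much of the signal. You elute first, so your enzyme never meets the beads, and you can keep your margin.

Use identical RNA input, bead mass and elution conditions for every animal, and keep samples acidic to preserve the attached amino acids. Process both groups together, include no-RNase and unrelated-probe controls, and compare summed isomer areas relative to your internal standard.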